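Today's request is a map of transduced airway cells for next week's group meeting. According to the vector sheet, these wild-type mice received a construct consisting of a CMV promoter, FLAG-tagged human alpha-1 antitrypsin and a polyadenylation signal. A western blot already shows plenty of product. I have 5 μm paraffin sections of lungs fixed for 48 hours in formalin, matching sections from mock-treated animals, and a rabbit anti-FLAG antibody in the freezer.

Fluorescent proteins can keep some of their glow through paraffin processing, enough to show when a cell contains a great deal. With strongly expressed TagGFP2 or mScarlet, I would therefore dewax, rehydrate, add DAPI mountant and look before risking heat retrieval. I'd also test a known positive against its antibody-stained neighbor, because that shortcut works in some labs and fails in others.

Does this construct make anything that fluoresces? Its only product is antitrypsin with a FLAG peptide, and neither is a fluorescent reporter, however high the expression. An unstained slide would show me only background. Retrieval has no reporter glow to spoil, so routine immunofluorescence is the right plan.

1. I'll confirm that our antibody is validated for paraffin and pull transduced and mock slides, plus one for a secondary-only control.
2. I'll remove the wax with xylene and work down the ethanol series to water.
3. I'll heat the slides in the retrieval buffer named on the datasheet, since formalin can mask the epitope, then cool and rinse them.
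4. After an hour in normal goat serum, they'll sit in anti-FLAG overnight in the cold room. The secondary-only slide gets plain diluent.
5. Tomorrow I'll wash, add fluorescent goat anti-rabbit for an hour, wash once more and coverslip with DAPI antifade.
6. I'll set an unsaturated exposure on the brightest airway and leave it unchanged for the controls.

Cells that stain distinctly above mock epithelium go on the map. Antitrypsin is secreted, so I'll score intracellular staining and ignore material in the lumen. I'm booking two days at the bench.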